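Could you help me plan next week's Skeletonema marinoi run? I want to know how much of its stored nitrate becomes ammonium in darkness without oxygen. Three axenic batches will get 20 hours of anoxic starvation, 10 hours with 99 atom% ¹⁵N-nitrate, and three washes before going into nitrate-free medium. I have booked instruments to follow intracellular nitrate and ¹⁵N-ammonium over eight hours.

Add one measurement: the labeled fraction of the store when incubation begins. Starvation may leave enough old nitrate to dilute your tracer by about half, and ammonium made from that nitrate would look like missing nitrogen.

Immediately after washing, take at least three samples per batch and extract them by repeated freezing and thawing. Determine f = ¹⁵N-nitrate / total nitrate, measuring both in each extract. Calculate ammonium yield as the gain in excess ¹⁵N-ammonium / (f × the drop in total intracellular nitrate). Interpret any shortfall only after this division.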